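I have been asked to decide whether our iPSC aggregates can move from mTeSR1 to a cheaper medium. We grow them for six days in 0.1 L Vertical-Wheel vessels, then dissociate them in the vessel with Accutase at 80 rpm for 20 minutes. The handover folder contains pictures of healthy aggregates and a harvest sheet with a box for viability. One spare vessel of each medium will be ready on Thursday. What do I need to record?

My first instinct is to compare viability, but lysed cells never reach the counter. I could lose half and still read above 80%. I need recovery. Before settling each vessel, I will take 3 mL of well-mixed culture, pellet it, and digest it unstirred for the same 20 minutes. Its count, expressed per mL of culture and multiplied by the remaining volume, gives the cells available. I will divide total harvested cells by that. A large shortfall only in the cheaper medium would suggest, without proving, shear sensitivity rather than overdigestion, since enzyme time matches.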